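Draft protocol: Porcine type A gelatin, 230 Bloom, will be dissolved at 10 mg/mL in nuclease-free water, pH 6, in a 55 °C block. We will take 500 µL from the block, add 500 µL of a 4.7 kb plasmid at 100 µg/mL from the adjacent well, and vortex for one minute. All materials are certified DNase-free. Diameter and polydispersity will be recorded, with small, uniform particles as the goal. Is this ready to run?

Comments: Nuclease damage is the familiar concern with plasmid work, but your certified materials cover it.

What the draft leaves unexamined is that assembly inherits a setting chosen for dissolving powder. A polymer can be fully dissolved and still be in a poor conformation for packing.

Both of your solutions will meet at 55 °C, where gelatin has lost the helices that may help it compact DNA. Whatever the mechanism, expect a broad population around half a micrometre, more than twice the size given by mixing at 37 or even 23 °C. That would waste the plasmid and make the method look unsuitable. The gelatin needs to cool before the DNA goes in, so revise as follows.

1. Dissolve the gelatin at 55 °C.
2. Equilibrate gelatin and plasmid separately at 37 °C.
3. Add the plasmid, vortex at maximum speed for one minute, and measure.
4. Screen ratios down to 20:1, aiming for 150–200 nm and polydispersity near 0.2.
5. If stability is needed, give the finished particles four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C.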